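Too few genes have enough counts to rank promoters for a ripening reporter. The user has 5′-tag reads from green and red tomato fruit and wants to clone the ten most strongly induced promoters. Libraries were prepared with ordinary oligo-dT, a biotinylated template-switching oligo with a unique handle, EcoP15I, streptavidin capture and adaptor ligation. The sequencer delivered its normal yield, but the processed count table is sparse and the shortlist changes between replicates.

**Diagnosis.** Return to the unfiltered reads and calculate the proportion containing the reverse-transcription primer or its reverse complement. Unmodified oligo-dT can give rise to byproducts that consume reads and then vanish during processing. If these are rare, investigate mapping and gene boundaries instead.

**Remedy.** If they are common, rebuild with 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo, and retain it on both primers when making double-stranded cDNA. Filtering cannot restore lost depth, and further sequencing buys the same proportion of waste.

The extra biotin brings poly(A)-end fragments onto the beads, but they should not multiply exponentially in a PCR that depends on the switching oligo's unique handle. The reduction in byproducts has not been quantified, so repeat the primer search on a pilot before rebuilding everything.

**Ranking.** Express each gene as tags per million mapped tags, without length correction, and rank well-covered genes by their red-to-green ratio. Ratios are more dependable than absolute levels. Confirm the leading candidates by qRT-PCR before cloning.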